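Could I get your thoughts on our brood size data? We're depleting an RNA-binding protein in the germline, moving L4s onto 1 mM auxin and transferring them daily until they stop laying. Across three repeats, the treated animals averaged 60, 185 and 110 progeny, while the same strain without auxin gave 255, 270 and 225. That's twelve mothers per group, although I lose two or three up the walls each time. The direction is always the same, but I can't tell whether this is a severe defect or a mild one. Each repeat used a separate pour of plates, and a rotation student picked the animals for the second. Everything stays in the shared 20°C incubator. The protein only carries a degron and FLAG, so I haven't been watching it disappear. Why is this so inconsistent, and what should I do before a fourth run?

My best bet is uneven depletion from the separate pours, since your controls are fairly steady. IAA degrades in light and hot agar. Staging comes next: older animals in repeat two could have made more gametes before the protein disappeared. Counting lost mothers' partial broods would also drag some means down. The defect looks real, but with reductions of about 30 to 75%, I wouldn't grade it yet.

Before run four:

1. Replot each mother by day, excluding and reporting those lost. Extra progeny mainly on day one in repeat two suggests staging, while higher output throughout suggests weak plates.
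2. Pour one batch with fresh auxin, added once the agar is about 55°C. Store it dark at 4°C and use it within two weeks.
3. Run an anti-FLAG western at 0, 4 and 24 hours on 1 and 4 mM, including leftover plates if available. If the protein is also somatic, stain dissected gonads instead.
4. Have one person pick mid-L4s by vulval shape, starting 15 to 18 per group on small central lawns to limit wandering. Include TIR1-only animals on auxin, and count unhatched eggs too.

If protein lingers at 1 mM, use 4 mM. If it disappears and broods still vary, try starting at L3, bearing in mind that this also affects germline development.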